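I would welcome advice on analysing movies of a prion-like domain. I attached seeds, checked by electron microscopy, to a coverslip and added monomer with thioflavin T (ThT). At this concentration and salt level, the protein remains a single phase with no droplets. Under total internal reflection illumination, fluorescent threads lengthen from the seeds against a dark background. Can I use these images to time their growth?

Yes, you can. ThT images become unreliable clocks when condensates are present, because those glow from the start and can look the same while amyloid accumulates. Your solution has no condensed phase, and you can see each fibril extending directly.

Go ahead with ordinary image analysis. Correct for stage drift, trace well-separated threads, and plot length against time. Fit slopes over periods of steady growth, note any pauses, and report the spread of rates across independent preparations. Keep illumination low and constant to limit photodamage.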